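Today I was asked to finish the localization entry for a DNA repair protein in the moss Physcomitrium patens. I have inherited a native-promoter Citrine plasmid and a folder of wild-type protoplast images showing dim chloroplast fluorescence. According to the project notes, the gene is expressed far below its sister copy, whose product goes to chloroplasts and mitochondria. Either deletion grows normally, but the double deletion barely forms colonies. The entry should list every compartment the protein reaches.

What catches my eye is that the moss tolerates losing the dominant copy. Something may be covering its mitochondrial job, and the sick double deletion points to my protein. A scarce protein can be invisible in one compartment while its abundant paralog is present, so longer exposures of wild type will not settle this.

I need the sister-copy deletion, with its genotype verified. The double is too unhealthy to interpret. I will transfect the existing plasmid into the single deletion and wild type together, which changes the background while keeping the promoter. A strong-promoter version in wild type will separately test whether abundance limits detection.

The tagged sister protein will be my mitochondrial positive control, and dye-only cells of each strain will define background. I will match settings, expose for mitochondria, judge overlap in single sections, and record the positive fraction per preparation.

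If both tests label mitochondria, I will list them with those conditions. Overexpression alone might mean mistargeting. The precedent is one Arabidopsis pair, with no known mechanism, so I should check whether restoring the sister gene removes the signal.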